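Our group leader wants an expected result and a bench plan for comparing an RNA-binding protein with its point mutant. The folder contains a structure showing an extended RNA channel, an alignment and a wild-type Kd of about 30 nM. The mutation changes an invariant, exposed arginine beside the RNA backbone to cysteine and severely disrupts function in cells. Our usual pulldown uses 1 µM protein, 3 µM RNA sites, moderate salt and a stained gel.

An invariant residue and sick cells make it tempting to promise a vanishing band. That could underestimate recovery severalfold, because recovery depends on the contacts left and on our concentrations.

I start with the structure. This arginine supplies one peripheral contact among many, so my starting prediction is a band at or slightly below wild type. I would lower it for a small interface, a buried or base-specific contact, multiple lost contacts, misfolding or marginal binding in our buffer. Nothing in the folder suggests these, though I will check folding.

Then I calculate occupancy. For total protein P and sites R, I set S = P + R + Kd and use f = [S − sqrt(S² − 4PR)]/(2P). At 30 nM, about 99% of the protein is bound. At 300 nM, about 88% is. Our gel could easily miss a tenfold affinity loss, and that belongs at the top of my reply.

Washing needs its own estimate. Assuming no rebinding, survival is exp(−koff × t), with koff the dissociation rate and t the total wash time. Taking 0.002 per second and 100 seconds purely for illustration, I get 82%. Doubling the rate gives 67%, while multiplying it by ten gives 14%. I have no grounds for expecting that large a jump, and moderate salt does not supply any.

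The evidence behind my prediction is slim, the explanation is plausible but unproven, and other groups' results are mixed. I will therefore normalize bands to input and also titrate both proteins against trace RNA in a gel shift. Biolayer interferometry would give me the rates. Similar bands alone would show only that binding persists.

Finally, the cellular defect still needs explaining. An exposed arginine might also touch a partner protein, so I will test known partners. I will make the serine version too, in case the new cysteine forms misleading disulfides.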